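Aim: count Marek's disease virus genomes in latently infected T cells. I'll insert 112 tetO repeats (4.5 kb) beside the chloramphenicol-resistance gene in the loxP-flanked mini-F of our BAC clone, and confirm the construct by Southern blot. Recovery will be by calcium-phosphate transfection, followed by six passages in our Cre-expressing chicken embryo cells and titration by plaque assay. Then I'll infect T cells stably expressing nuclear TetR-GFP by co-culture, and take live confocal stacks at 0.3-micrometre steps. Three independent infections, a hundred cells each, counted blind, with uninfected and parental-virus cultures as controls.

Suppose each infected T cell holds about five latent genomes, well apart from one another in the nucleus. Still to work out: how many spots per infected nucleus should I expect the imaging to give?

Each genome with an intact array should bind enough TetR-GFP to give one spot, and 0.3-micrometre steps are fine enough to catch well-separated spots. Five genomes would therefore give about five spots, provided the array is still there when the virus reaches the T cells.

Could the repeats shrink during passage? Tandem arrays can lose units by recombination, but partial shortening would mostly make spots dimmer, and would be unlikely to erase them all. The array's position matters much more. It sits beside the chloramphenicol-resistance gene, inside the loxP-flanked mini-F. Cre removes everything between those sites, leaving one loxP behind, so the array will be excised along with the vector. The excised circle will not be maintained in the chicken cells. After six passages with Cre, essentially the whole stock should lack tetO.

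My planned checks would miss this. The Southern blot confirms the BAC before excision, and virus without the mini-F will form plaques perfectly well. The T cells will become infected, but their TetR-GFP will have no operators to bind. Replication and blind counting would only give me a reproducible zero, which I might misread as a failure to establish latency.

I need to move the array outside the loxP sites, to a neutral intergenic position such as between UL45 and UL46. I should then repeat the Southern blot on DNA from the final passaged stock, confirming both the presence and the length of the array, and verify T-cell infection independently by qPCR. That version should give about five spots per nucleus, if free TetR-GFP is kept low enough for single genomes to stand out.

As currently designed, I should expect zero genome-specific spots. Infected nuclei will show diffuse green fluorescence, like the uninfected and parental-virus controls, despite each holding about five genomes.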